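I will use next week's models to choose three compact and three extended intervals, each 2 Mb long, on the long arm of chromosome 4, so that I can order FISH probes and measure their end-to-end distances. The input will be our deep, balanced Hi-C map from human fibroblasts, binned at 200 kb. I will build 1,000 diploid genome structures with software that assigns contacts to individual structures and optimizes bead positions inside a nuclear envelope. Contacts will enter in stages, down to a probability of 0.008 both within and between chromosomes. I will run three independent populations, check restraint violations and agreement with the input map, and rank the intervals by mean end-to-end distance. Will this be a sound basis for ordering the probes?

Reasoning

A 2 Mb interval spans ten beads at this resolution, which is enough to distinguish a tight cluster from a stretched chain. Could the 0.008 cutoff erase that difference? It corresponds to about sixteen of the 2,000 copies of chromosome 4 in a population. Contacts within 2 Mb are among the most frequent in a map, so most informative pairs should clear it. The cutoff mainly discards distant and interchromosomal contacts. That could shift where the chromosome sits in the nucleus, but should do much less to the ordering of distances across ten locally restrained beads.

Might an interval look extended simply because it yields few reads? Poor mappability can mean fewer restraints and a looser chain. However, this map is deep and balanced, each bin pools many restriction fragments, and most of the long arm maps well away from its repetitive ends. I see little reason for coverage to drive the ranking.

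What about extremes that arise by chance? If distances vary between copies by around 40% of the mean, averaging 2,000 copies gives a standard error near 1%. Even treating the two homologues as fully correlated barely changes that. Differences worth measuring by FISH would be tens of percent, and three independent populations will reveal whether optimization is shuffling the order.

Finally, could the models match the map while getting physical distances wrong? They could, since contact frequency does not uniquely fix distance, and uniform beads can compress the range of compaction. But choosing probes requires only that the top three be more extended than the bottom three. More internal contacts generally mean a shorter span at equal genomic length, and a scale error leaves that order intact. The FISH measurements will then supply the independent test of actual distances.

I am fairly confident that this is a sound basis for choosing the six intervals. Build the populations as planned and order the probes from the two ends of the ranking.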